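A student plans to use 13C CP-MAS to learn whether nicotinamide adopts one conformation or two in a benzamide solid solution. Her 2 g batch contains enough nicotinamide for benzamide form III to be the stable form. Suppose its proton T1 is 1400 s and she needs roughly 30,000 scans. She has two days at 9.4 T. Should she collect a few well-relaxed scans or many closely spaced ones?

She should first try dry ball-milling spare powder with anhydrous CuCl2, and choose her delay afterwards.

Question 1. Why does neither schedule work?

Even at the most efficient delay, 1.3 times T1, two days yields under 100 scans. Rapid pulsing saturates the protons. Milling with copper can shorten T1 about a thousandfold in this material without detectably changing form III, which grinding favours.

Question 2. What exactly should she do?

She should mill one portion with 1.6 mol% CuCl2 at 30 Hz for 30 minutes, without solvent. A second gets the same milling without copper, since milling alone may explain much of the effect. Because the evidence is thin, she should compare T1, linewidths and diffraction with untreated powder, including long recovery delays to catch any slow fraction.

Question 3. Which portion should she measure?

She needs fast relaxation with structure and resolution intact, and should confirm any conformer populations independently. She should use the copper-free portion if it qualifies, or the doped one if only that does, recycling at 1.3 times its T1.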